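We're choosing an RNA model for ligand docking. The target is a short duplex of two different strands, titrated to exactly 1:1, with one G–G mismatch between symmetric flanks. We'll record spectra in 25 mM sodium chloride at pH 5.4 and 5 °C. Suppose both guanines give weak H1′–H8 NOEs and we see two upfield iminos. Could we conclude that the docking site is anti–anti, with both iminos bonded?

Leftover single strand is a common source of puzzling peaks, but your titration makes that unlikely. Your inference does, however, rest on a strong signal being absent where the structure has two equally plausible ways to settle. Motion between alternatives can flatten a signal by widening it, even when the atoms responsible are close.

The signal you'd be missing is the syn H1′–H8 NOE, and the motion is the two guanines exchanging orientations, as they often do. Nor does seeing an imino prove that it is bonded, because cold and mild acid slow its exchange with water. You could end up docking against the wrong base edges in both grooves.

So that conclusion wouldn't follow. Those observations fit a Hoogsteen pair flipping between syn–anti and anti–syn, with the anti imino bonded to its partner's O6 and the syn imino exposed. Start there, and test it by putting N1-methylguanosine in place of one mismatched guanine to trap a single orientation. Measure the C8 shifts, expecting the methylated residue about 4 ppm downfield of anti values. Check also that methylation removes the syn imino while scarcely disturbing the rest. If both hold, build the two orientations separately and dock against each.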